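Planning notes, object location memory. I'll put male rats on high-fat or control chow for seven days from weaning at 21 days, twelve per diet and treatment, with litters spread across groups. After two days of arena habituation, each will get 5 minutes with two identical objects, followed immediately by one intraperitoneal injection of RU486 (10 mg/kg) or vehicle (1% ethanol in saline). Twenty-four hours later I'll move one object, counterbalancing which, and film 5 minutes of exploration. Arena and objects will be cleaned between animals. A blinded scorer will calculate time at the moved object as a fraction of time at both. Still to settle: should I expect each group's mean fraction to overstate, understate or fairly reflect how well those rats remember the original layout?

The fraction measures memory through a preference for the displaced object, so bias requires something else to change how rats divide their time between the objects.

One candidate is a lingering effect of RU486 on movement or anxiety. Dosing follows training, so it cannot affect initial exploration, and rats clear the drug quickly enough that little effect is expected 24 hours later. A general change in activity would also scale both exploration times and largely cancel. To distort the mean, it would have to nearly abolish exploration or make rats avoid the new position. Neither is likely after one dose in a habituated arena, provided the positions are similarly distant from the walls. The same reasoning applies to diet-related sluggishness, and total exploration time will reveal a large effect of either kind.

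A separate concern is that RU486 is poorly soluble in 1% ethanol in saline, so this dose will probably be a suspension. Uneven delivery could weaken the treatment, making a uniform suspension or better vehicle worthwhile. However, that would change how much drug acts on consolidation, without making the score misrepresent the resulting memory.

Each group's mean should therefore fairly reflect its memory, as a relative index. Groups with little retention should score near 0.5, and those that remember should score higher, roughly 0.6 to 0.7. There is no good reason to expect systematic overstatement or understatement in any group.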